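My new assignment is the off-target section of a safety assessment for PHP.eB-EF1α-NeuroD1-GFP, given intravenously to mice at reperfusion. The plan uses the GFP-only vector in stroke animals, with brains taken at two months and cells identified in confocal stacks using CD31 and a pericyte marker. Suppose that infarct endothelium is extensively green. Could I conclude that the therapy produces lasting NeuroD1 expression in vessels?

Mistaking pericytes for endothelium is the familiar objection, but the stacks and paired markers answer it. What bothers me is attributing one product's distribution to another with a different active ingredient. The cells that display a delivered gene can depend on the gene itself.

Here the reporter persists in infarct vessels for months, while NeuroD1-GFP labeling is only about 1% endothelial within a week. The evidence is limited and offers no settled explanation. I could end up reporting chronic vascular expression that belongs only to the reporter.

So I couldn't conclude it. Even with capsid and promoter held constant, an off-target map needs the actual therapy in the injured brain. I'll ask for NeuroD1-GFP at the treatment dose and timing, sampled on days 3 and 7 and at two months, with GFP, CD31 and NeuroD1 co-stained. Faint vessels won't establish absence either, so I'll have endothelium sorted irrespective of fluorescence and tested for cargo RNA and vector genomes.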